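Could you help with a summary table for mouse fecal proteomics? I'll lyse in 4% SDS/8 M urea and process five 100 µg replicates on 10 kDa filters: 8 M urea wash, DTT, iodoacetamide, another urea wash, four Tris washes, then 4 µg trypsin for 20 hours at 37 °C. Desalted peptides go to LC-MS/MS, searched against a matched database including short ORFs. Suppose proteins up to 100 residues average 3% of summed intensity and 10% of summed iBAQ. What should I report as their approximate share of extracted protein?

The two percentages measure different things. Summed peptide intensity roughly tracks protein mass, because a longer protein yields more peptides per molecule. iBAQ divides that intensity by the number of theoretically observable peptides, so it roughly tracks molecule numbers. Shares of 3% and 10% are consistent if the small proteins average a little under a third of the length of the rest, for example 90 versus 320 residues.

One concern is loss through the filter. A 100-residue protein weighs about 11 kDa, so most of this class lies near or below the nominal cut-off and faces repeated spins before digestion. For the true share to be 6% instead of 3%, about half would have to be lost selectively. However, the rating describes compact, folded molecules. In SDS and urea, small proteins form detergent complexes or expanded chains that behave like considerably larger globular proteins. After reduction and alkylation, many will remain unfolded or aggregate on the membrane when Tris replaces urea. Some very short chains may escape, but ribosomal, cold-shock and histone-like proteins of roughly 60 to 100 residues probably supply most of the mass in this class and should be largely retained.

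Detection is another limitation, since small proteins offer few tryptic peptides and some will be missed. Including short ORFs removes a major source of omission, and the remaining misses should affect the number identified more than the summed signal, which abundant proteins dominate.

The table should report proteins of up to 100 residues as approximately 3% of extracted protein by mass, estimated from summed MS intensity, or roughly 3 µg per 100 µg. The 10% iBAQ value belongs in a separate column as their approximate molar share. No correction for filter loss is warranted.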